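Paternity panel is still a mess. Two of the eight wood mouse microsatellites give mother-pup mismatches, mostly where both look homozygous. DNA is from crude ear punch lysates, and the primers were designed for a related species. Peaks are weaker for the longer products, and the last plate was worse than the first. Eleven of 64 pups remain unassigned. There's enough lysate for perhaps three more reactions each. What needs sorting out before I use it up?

Null alleles are my best bet, given borrowed primers and mismatches between apparent homozygotes. Weak long products and the worsening plates suggest dropout from degrading or inhibitory lysate as well.

1. Freeze the lysates in aliquots now, and check for spare tissue to re-extract.
2. Recheck the traces for faint long alleles, then estimate null frequencies in Micro-Checker or CERVUS. Nulls should follow families, whereas dropout should follow weak samples and later plates.
3. Rerun assignments without the two loci, then with all eight in COLONY, allowing locus-specific error and only each female's possible mates. That may resolve some of the 11 for free.
4. On expendable samples, compare neat, 1:5 diluted and cleaned-up lysate, using fresh reagents, BSA at about 0.4 mg/ml and a good DNA control. Improvement on dilution means inhibition, while a weak control points to the PCR. Long products failing only in lysates, even after cleanup, suggest degradation.
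5. If good DNA still mismatches, try annealing 3 to 5 °C lower. Failing that, redesign the primers or substitute published wood mouse loci with short products, which also helps with degradation.

Only then do I spend one reaction on a tested multiplex for the unresolved pups, their mothers and candidate sires. The second confirms homozygotes, and the third stays in reserve.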